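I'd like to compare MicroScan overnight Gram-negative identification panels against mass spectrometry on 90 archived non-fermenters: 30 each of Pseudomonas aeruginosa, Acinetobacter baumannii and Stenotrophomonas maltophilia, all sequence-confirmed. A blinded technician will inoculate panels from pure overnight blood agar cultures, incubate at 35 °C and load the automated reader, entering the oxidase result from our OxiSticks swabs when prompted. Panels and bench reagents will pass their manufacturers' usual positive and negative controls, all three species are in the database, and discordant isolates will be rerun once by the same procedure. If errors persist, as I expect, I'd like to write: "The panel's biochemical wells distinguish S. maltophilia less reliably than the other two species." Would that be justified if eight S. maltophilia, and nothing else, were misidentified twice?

Eight of 30 against none of 30 in each of the other species is unlikely to be chance. Sequencing settles what the isolates are, the cultures are fresh and pure, and the database covers all three. So you'd have a real, species-specific failure. But your sentence blames the wells, and for that the misleading information has to come from them. The reader also gets one result from outside the panel, the oxidase your technician types in.

Could that go wrong for just one species? P. aeruginosa is strongly positive and A. baumannii is negative, so I'd expect little trouble there. We habitually call S. maltophilia oxidase-negative, but some isolates give positive reactions, depending on the reagent, growth medium and reading time. If the database expects a negative, a positive entry could push a perfectly typical set of wells toward another non-fermenter. That would produce just the pattern you describe.

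Would your safeguards catch it? The controls show that the swabs work on clear positives and negatives, which says little about borderline S. maltophilia. A blinded technician would see the same color as anyone else. And the rerun uses the same swabs and agar, so an isolate that reads positive once may well do so twice. The wells could still be at fault, but nothing so far separates the two explanations.

Fortunately, separating them shouldn't take new panels. If the eight were entered as negative, this concern disappears. If any were entered as positive, you can hold their well reactions fixed and see what identification a negative entry gives. Those that become S. maltophilia point to a mismatch between the swab result and the database, while those that stay wrong implicate the well profile as the database interprets it.

So the repeated errors alone wouldn't justify your sentence. Run the comparison, save the oxidase entries and well profiles, and rescore any oxidase-positive discordants as negative. Blame the wells only if a clear excess of S. maltophilia errors remains.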